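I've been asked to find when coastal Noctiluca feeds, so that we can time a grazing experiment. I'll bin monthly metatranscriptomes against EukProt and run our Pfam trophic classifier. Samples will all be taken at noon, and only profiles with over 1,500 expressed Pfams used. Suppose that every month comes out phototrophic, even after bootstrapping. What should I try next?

Shallow sequencing is the obvious worry, but those profiles comfortably clear the 800-Pfam minimum.

What bothers me is that every repeat would use one reference. Repeats say nothing about an ingredient they all share, so a result can look steadier than it is. Rabbits in one cohort can agree about a vaccine's antibody potency, yet another cohort gives a different figure, for unknown reasons.

EukProt is my single cohort. A bin collects only transcripts resembling its reference, so gaps probably pass for silent genes. I could get a falsely flat year and abandon a good experiment.

The database can decide whether a seasonal switch appears at all. So I'll rebin against PhyloDB, extended with local transcriptomes, using identical settings, and plot both sets of calls. Within each bin I'll sum transcripts per million by KEGG pathway, comparing photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy. Even agreed phototrophic calls need that check, since temperate Noctiluca is a known heterotroph. A switch found with just one database stays unresolved until we measure feeding.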